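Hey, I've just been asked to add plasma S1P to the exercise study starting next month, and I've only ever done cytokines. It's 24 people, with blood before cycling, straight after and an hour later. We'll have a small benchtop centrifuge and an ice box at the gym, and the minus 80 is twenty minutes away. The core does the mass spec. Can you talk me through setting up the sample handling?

I'd spin at the gym and freeze on dry ice. Red cells and platelets release S1P, so prompt, consistent separation matters most.

Collect into EDTA, invert gently and chill in the ice box. Spin each timepoint within 15 minutes at about 2,000 g for 10 minutes. Transfer the plasma, staying well above the buffy coat, and respin at 2,500 g for 15 minutes to clear platelets. Freeze two or three 200 µL aliquots. Without dry ice, keep separated plasma on ice and reach the minus 80 within a consistent two hours or so.

Log timings and pink samples, and measure haemoglobin and haematocrit at each draw because cycling shrinks plasma volume. Rehearse once, confirm the core's volume requirement, and have each person's three samples run together.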